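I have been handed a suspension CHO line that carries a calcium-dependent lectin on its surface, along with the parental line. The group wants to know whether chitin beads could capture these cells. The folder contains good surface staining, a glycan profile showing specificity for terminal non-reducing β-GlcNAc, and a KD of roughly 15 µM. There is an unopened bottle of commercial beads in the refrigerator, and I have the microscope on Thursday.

A chitin chain has just one non-reducing end, however long it is, and that end may be hidden in crystalline material. My cells need several within reach to hold on. Merely rinsed beads could therefore stay empty even if the lectin works perfectly. I should create ends by partial chitinase digestion and run untreated beads alongside.

1. I will wash off the storage liquid and put aside an undigested portion.
2. I will treat the rest with mixed endo- and exochitinases. Lacking validated conditions, I will begin at 0.1–1 mg/mL, pH 6 and 25 °C, withdrawing beads after 15, 60 and 240 minutes.
3. I will wash each portion extensively, since leftover GlcNAc and diacetylchitobiose can compete at micromolar levels.
4. I will stain both lines fluorescently, suspend them in binding medium with 10 mM CaCl₂, and combine each with each bead preparation at 3:1, cells to beads.
5. To 200 µL of mixture I will add 1 mL of medium, invert, and wait two minutes. After another inversion and ten seconds of settling, I will draw off the supernatant. I will then repeat that wash once.
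6. I will score about ten comparable fields per condition as attached/(attached + free). Cells already washed away are excluded, so this is not capture yield.
7. I will not count cell clumps as adhesion. If they depend on calcium, 25 mM EDTA should disperse them in a spare aliquot.
8. I will choose the mildest digestion that leaves whole beads and clearly distinguishes the lines, then check that free GlcNAc blocks attachment.

I expect heavy coverage only where lectin-bearing cells meet digested beads. Still, the approach rests on brief yeast assays with a single lectin and bead source, and end exposure was inferred. My untreated beads and parental cells will show whether it carries over to CHO cells.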